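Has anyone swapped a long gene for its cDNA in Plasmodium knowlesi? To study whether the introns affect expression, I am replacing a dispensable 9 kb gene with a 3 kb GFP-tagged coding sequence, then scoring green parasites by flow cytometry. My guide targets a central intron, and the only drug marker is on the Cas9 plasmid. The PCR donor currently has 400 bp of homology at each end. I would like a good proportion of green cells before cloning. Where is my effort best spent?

Spend it on 800 bp homology arms, which bring your donor to a manageable 4.6 kb. This parasite tolerates arms several kilobases from a cut, probably because cells that fail to repair from the donor mostly die. At your spacing, 400 bp might leave only a seventh of survivors green, whereas 800 bp should give nearer half. Try that before cloning another guide. Few data underlie these figures, so confirm them by flow after the two to three weeks needed for recovery, when unintegrated donor is less likely to mislead you.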